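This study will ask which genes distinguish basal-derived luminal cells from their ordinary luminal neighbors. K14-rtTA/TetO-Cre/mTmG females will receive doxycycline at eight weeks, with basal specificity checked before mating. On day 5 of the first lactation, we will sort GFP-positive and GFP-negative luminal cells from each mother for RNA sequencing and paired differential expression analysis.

Lactating glands of this genotype contain small GFP-positive luminal clones without doxycycline, however specific the virgin labeling. We suspect pregnancy-associated K14 promoter activity. Sorting on GFP alone therefore risks profiling background cells.

Before sorting, we will compare luminal clones per epithelial area in induced mice and several never-induced mice of the same genotype, parity and lactation day. Comparable per-mouse rates will be provisionally attributed to leak. We will sequence the cells as basal-derived only if induced mice clearly exceed background and independent tracing supports that ancestry.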